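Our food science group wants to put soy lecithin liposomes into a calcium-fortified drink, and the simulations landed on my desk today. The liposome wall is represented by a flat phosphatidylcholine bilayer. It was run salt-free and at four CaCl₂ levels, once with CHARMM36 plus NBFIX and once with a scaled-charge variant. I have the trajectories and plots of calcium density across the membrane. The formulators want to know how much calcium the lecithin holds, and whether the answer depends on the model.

"Holds" means that calcium is attached to lipid, and my plots only give its depth. Water runs all through the headgroup region, so a fully hydrated ion can sit level with a coordinated one. NBFIX pushes calcium off the oxygens without necessarily pushing it out of that region. The plots could therefore look alike while NBFIX binds far less. I need to count direct contacts.

1. I will select every phosphate and ester carbonyl oxygen.
2. I will locate the first minimum of the calcium–oxygen radial distribution function in each model, expecting about 0.325 nm, and make sure that nudging this cutoff hardly matters.
3. In every frame, I will count ions within that distance of any selected oxygen, using periodic boundaries. An ion gripping three lipids still counts once.
4. I will divide the mean count by the lipid total for both leaflets.
5. I will take bulk concentration as 55.5 M times the calcium-to-water number ratio farthest from the bilayer, because stronger binding leaves less in solution.
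6. I will plot bound calcium per lipid against that concentration, one point per run, alongside an experimental isotherm if I can find one.

Before reporting, I want to see ions attach and leave repeatedly, since stuck ions also give a steady count. I will also calculate the headgroup α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, with θ measured between the bond and the membrane normal. Their shifts from the salt-free run track bound charge, so shifts weaker than NMR at the same bulk concentration would point to underbinding.

If we later add phosphatidylserine, its carboxylate oxygens go into my selection, and I must rerun both models because NBFIX may no longer bind less. If the formulators also care about loosely associated calcium, I will use the profiles for that.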